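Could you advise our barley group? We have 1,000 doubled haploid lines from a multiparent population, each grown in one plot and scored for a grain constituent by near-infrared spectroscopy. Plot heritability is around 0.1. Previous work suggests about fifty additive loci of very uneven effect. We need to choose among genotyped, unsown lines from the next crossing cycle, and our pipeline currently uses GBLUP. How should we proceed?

Readings like yours arise from a few strong loci, several dozen weak ones and plenty of plot noise. GBLUP treats every marker as equally promising, so a random forest, which homes in on strong loci, may edge ahead. Limited lines and weak heritability favour that outcome. More loci would erode the forest's accuracy while leaving GBLUP's largely intact.

This expectation is borrowed from animal simulations, so verify it. Simulate your crosses twenty times each with 50, 100 and 5,000 loci, tuning separately. Switch only if next-cycle accuracy consistently improves under realistic architectures.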